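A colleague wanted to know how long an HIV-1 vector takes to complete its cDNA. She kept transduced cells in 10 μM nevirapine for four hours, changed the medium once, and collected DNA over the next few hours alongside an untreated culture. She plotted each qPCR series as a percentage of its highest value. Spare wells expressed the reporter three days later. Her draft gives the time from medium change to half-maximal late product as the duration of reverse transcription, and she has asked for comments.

A single medium change separates a dose about a hundred times the half-inhibitory concentration from a measurement that assumes full activity. After such a pulse, cDNA synthesis can stay suppressed for hours. I would expect a flat or shallow curve, especially for late products, so her reported duration may largely reflect recovery.

Two estimates show the risk. Relative synthesis is approximately 1/(1 + C/K), where C is the remaining drug and K is near 0.1 μM. Carryover of 1% halves the rate, and 10% cuts it about elevenfold. Also, if stalled particles decay at roughly 0.3 per hour, only about a third survive the pause. Neither estimate establishes the cause, and correcting for decay alone can still leave predictions too high.

Her checks would miss this. Every curve scaled to its own peak reaches 100%, and reporter expression days later cannot show when synthesis resumed. I recommend repeating the work as follows.

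1. Include untreated, pulsed and continuously inhibited cultures with identical medium changes. Continuous inhibition shows how much signal is leakage.
2. Assay early and late cDNA at the change, every hour afterward and the following day, to distinguish postponed synthesis from lost synthesis.
3. Express everything against one untreated reference, and compare the pulsed slope with the untreated culture's first rise.
4. Vary the dose, pulse length and number of washes. Rescue by washing points toward carryover, whereas a deficit that deepens with longer pulses points toward particle loss.
5. If fitting a model, examine the residuals after removal on their own. Where it overshoots, try a lag or a permanently stalled fraction, and validate on a schedule withheld from fitting.

She should keep her time zero only if the restart proves prompt. My expectation has a small evidence base, and her cells or a gentler pulse may recover faster.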